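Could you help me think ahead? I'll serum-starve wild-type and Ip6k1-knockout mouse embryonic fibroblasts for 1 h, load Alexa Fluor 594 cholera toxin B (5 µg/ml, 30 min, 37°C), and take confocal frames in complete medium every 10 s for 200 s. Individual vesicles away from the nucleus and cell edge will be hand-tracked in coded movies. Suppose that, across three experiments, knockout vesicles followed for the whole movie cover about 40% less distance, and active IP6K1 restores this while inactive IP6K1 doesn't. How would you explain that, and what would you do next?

I first wonder whether the two lines take up different amounts of tracer, since their surface GM1 could differ. But I'm measuring the movement of individual vesicles, and brightness mainly affects whether I can see them. To create a 40% deficit, dim labelling would have to hide much of the fast population selectively, which seems unlikely with this generous loading and a bright dye.

Next I ask what else the treatments do. The B subunit clusters GM1 and influences its own sorting, but it lacks the catalytic subunit that raises cAMP. Starvation and the return to serum alter signalling, although an hour is mild and every line receives the same treatment. Illuminating Alexa Fluor 594 for about 21 frames should cause little damage, and the imaging surface and temperature are shared. None of these readily explains rescue by active enzyme alone.

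I also consider that whole-movie tracks favour vesicles that stay in focus, so differences in cell spreading could affect sampling. Excluding the nuclear region and cell edge limits this, and losing the fastest vesicles would more likely shrink the difference than create it.

I would therefore conclude that IP6K1 catalytic activity supports movement of these endosomes, most likely through 5-IP7, and that a scaffolding role alone is insufficient. Since this cargo travels inward along microtubules, my leading explanation is improved dynein recruitment or engagement, perhaps through protein pyrophosphorylation, although distance alone doesn't identify the motor. Next I would image at several frames per second to separate inward and outward speeds, run lengths and pauses, and measure arrival at the Golgi. I would then compare dynein and dynactin association and membrane recruitment across all four lines, and test pyrophosphorylation of dynein subunits if those differ.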